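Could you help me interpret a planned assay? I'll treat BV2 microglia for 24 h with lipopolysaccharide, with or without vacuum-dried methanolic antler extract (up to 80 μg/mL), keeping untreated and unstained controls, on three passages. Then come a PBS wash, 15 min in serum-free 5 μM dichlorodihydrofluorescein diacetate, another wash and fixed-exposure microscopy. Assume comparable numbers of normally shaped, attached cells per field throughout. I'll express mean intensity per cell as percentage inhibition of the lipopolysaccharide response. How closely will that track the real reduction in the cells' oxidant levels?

If I imagine this giving a wrong percentage despite sound controls, I land on the fifteen minutes of dye loading. Brightness depends on how much probe enters, is de-esterified and stays inside, as well as how much is oxidised. An extract that reduced loading or increased efflux would look antioxidant, and neither untreated nor unstained cells would reveal it. To explain a large inhibition, though, it would have to change dye content substantially. The extract is washed away first, the methanol has been dried off, and the cells remain normally shaped and attached, so I think a modest bias is much likelier than a wholly false effect. The wash also makes direct quenching by leftover extract unlikely.

Next I wonder what oxidises the probe. It barely reacts with hydrogen peroxide directly, relying on haem or iron catalysis, and it also responds to radicals derived from peroxynitrite. Lipopolysaccharide induces nitric oxide synthase in BV2 cells, so suppressing that enzyme could account for much of any dimming. That would still be a real fall in oxidant activity, but it needn't match the fall in peroxide or superoxide.

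Finally, excitation light itself generates fluorescent product, and fixed exposure doesn't fix the time spent focusing. That could rival the biological signal, but it should be small if I focus in transmitted light, image each field once and keep the delay after loading constant.

I'd therefore expect the assay to track the direction and dose ranking of a substantial reduction, and its size only roughly. I'd subtract background, calculate 100 × (LPS − LPS with extract)/(LPS − untreated), and report it as inhibition of LPS-induced DCF fluorescence. A value of 50% wouldn't establish that oxidant concentrations had halved. To check loading, I'd run parallel wells with an oxidation-insensitive analogue such as carboxy-dichlorofluorescein diacetate.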